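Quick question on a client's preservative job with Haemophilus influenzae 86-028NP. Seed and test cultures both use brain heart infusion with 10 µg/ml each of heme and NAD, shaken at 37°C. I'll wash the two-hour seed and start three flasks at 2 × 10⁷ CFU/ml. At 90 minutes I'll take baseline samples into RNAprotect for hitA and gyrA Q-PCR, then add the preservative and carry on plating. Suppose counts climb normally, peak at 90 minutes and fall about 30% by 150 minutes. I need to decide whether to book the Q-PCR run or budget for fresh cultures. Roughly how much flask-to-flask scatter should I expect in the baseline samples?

The fall in counts looks worrying, so we should place it against the order of events. Our baseline samples go into RNAprotect at 90 minutes, and only then does the preservative go in. A peak at that moment followed by a 30% drop is what we would expect if the preservative stops growth and kills a little. It cannot reach back into RNA already stabilised.

Could the medium be giving out at the same time? Starting from 2 × 10⁷ CFU/ml, two or three doublings bring us to roughly 10⁸, well short of what supplemented brain heart infusion supports. Heme and NAD are both ample at 10 µg/ml, and the counts climbed normally, so we have no reason to suspect exhaustion.

Heme also brings iron, which matters because hitA responds to iron supply. If we were moving a starved seed into rich medium, or the reverse, we might catch expression in mid-swing, and small timing differences would become large expression differences. Here both media are the same and replete. The wash removes spent medium and briefly disturbs the cells, but 90 minutes covers a couple of generations and many messenger lifetimes. We should find hitA fairly low and steady, with plenty of cells to measure it.

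That leaves gyrA and handling. Its expression can shift with growth phase and supercoiling, but these flasks share a seed, an age and a temperature. RNAprotect halts transcription quickly, and normalisation cancels most differences in extraction yield. The shared seed should make agreement closer than we would see between separate days.

Let's book the Q-PCR run, with no budget for fresh cultures. We should expect a flask-to-flask standard deviation of about 0.3 cycles in hitA normalised to gyrA, or roughly 20 to 25%, with all three usually within 1.5-fold. That figure is an estimate, but I'm confident the later decline does not count against the baselines.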